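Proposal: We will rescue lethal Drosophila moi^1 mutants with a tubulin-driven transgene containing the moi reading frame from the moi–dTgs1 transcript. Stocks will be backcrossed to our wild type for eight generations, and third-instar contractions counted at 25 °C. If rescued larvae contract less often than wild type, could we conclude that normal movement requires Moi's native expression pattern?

Review: Genetic background is the usual objection, but the backcrossing largely answers it. My concern is that the mutation is assumed to damage only the function it is named for. Where two functions depend on one structure, a single lesion can harm both, and one takes all the blame. Cancer cells with a scarce, truncated DNA-methylating enzyme, for instance, probably also recruit other repressors poorly, so gene activation in them is easily misattributed to lost methylation.

Your common structure is a message encoding two proteins, of which you replace one. Sluggishness caused by the other would be charged to Moi's expression pattern, so the conclusion would not follow.

In fact, moi^1 roughly halves dTgs1, by an unknown mechanism, and supplying Moi alone restores survival while leaving that deficit. Please build the baseline with a tubulin-driven genomic fragment carrying both coding sequences intact. Run replicated dTgs1 blots on wild type, unrescued mutants and both rescues, before the mutants die, and check that the complete construct restores the protein before interpreting any remaining slowness.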